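**Handout: Who belongs in the denominator?**

A muscle biologist might assume that barium chloride destroys fibres while sparing their stem cells. It actually kills many stem cells too, and large injections delay division in the rest. Early activation then looks slower than it should.

A yeast biologist might likewise trust sorbitol, which is well tolerated alone. Combined with mating pheromone, it kills many cells by an unknown route. Their reporters stop being made, suggesting that one signalling response excludes another.

Each experiment records harm as regulation.

**Exercise**

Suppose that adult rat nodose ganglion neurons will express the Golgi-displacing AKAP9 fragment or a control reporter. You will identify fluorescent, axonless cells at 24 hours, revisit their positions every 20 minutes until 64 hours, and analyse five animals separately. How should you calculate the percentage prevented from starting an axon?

**Solution**

Cells enter this count early but remain under treatment long afterwards, and any that deteriorate will resemble nonresponders. The fragment matches the barium or sorbitol, and axon growth matches division or reporter production. Dividing failures by starting cells therefore risks overstating the block. Simply excluding the dead, as in yeast, may leave mostly weak expressers.

Change the tool before choosing the formula. In adult rat dorsal root ganglion neurons, the fragment works at 24–36 hours but is too damaging for long recordings, whereas fluorescently marked CRISPR knockout lowers AKAP9 by 48 hours and blocks initiation through 64. Nodose neurons may behave similarly, so use knockout, checking depletion at 48 hours and survival against a non-targeting guide. For each animal, divide initiating neurons by viable, initially axonless neurons, compare with controls, and list deaths separately.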